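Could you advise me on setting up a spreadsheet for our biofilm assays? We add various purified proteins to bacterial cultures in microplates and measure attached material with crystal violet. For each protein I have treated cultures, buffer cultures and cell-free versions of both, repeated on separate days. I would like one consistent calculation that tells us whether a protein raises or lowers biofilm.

Give every culture on a plate the same blank, namely cell-free medium with buffer. Pairing each treatment with its own cell-free wells looks more careful, but it assumes that protein retains equal dye with and without bacteria. It can retain more without them, in which case that subtraction invents a decrease.

1. Enter the four raw means for each protein and day, and chart them.
2. Calculate the effect as treated culture minus buffer culture, since the shared blank cancels. Test it with days as replicates.
3. In its own column, report interference as cell-free protein minus cell-free buffer.
4. Flag proteins whose cell-free wells clearly exceed their treated cultures. Their background cannot be additive, although unflagged proteins are not thereby cleared.
5. Flag plates where buffer cultures barely exceed the blank, because these cannot reveal inhibition.

An increase smaller than the interference may be an artefact, so examine it by microscopy. How often proteins behave this way is unknown, which is why each needs checking. Use protein-specific blanks only after showing that cells leave the background unchanged.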